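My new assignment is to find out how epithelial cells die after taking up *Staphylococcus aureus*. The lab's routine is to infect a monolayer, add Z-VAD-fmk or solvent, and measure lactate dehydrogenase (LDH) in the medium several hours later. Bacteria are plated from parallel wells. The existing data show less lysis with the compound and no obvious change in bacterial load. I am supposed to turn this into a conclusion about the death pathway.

An inhibitor can act on the microbe's enzymes as well as the host's, and here there is a specific candidate. Z-VAD-fmk inhibits purified staphopain A, although more weakly than E-64 does. This secreted protease promotes a death that resembles apoptosis, and without it I would expect early lysis to fall by something like four fifths. Partial inhibition could therefore look like a convincing caspase result. Plating would reveal nothing, since entry, phagosomal escape and early replication carry on without the enzyme. A caveat about host cathepsins and calpains would also leave it out.

I will work in this order.

1. I'll establish whether our strain secretes staphopain A or other cysteine proteases.
2. I'll measure cleavage of a fluorogenic substrate by purified enzyme over a drug range that includes our dose, with solvent, no-enzyme and E-64 controls.
3. I'll put most effort into testing drug and solvent on wild-type, protease-deficient and complemented infections. Each reading gets its matching uninfected value subtracted, and protection equals 1 − (drug LDH / solvent LDH). Any protection left in the mutant needs another target. Its disappearance could mean either that the drug hits staphopain A or that caspases act after the protease.
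4. I'll extend the time course until mutant wells lyse measurably. Death is only postponed, and the gap may close by around ten hours.
5. I'll knock out caspases and separately watch whether they switch on before membranes fail. Late activation accompanies staphopain-driven death without proving a causal role.

Pipetting protease onto cells would be no shortcut, because this killing needs bacteria in the cytosol.

How much protection comes from staphopain inhibition inside cells is unknown, and the drug-plus-mutant and knockout tests are reasoned proposals. Meanwhile, I can state the size and timing of the LDH reduction, explaining that a drug with both host and bacterial targets leaves the pathway undecided.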